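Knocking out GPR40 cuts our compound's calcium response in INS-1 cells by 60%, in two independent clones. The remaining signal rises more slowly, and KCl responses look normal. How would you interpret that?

I'd read that as a response mostly mediated by GPR40, with a slower component that doesn't need it. Two clones argue against a clonal quirk, and normal KCl responses show that depolarization-driven calcium entry is intact. The 60% is only approximate as a share, since calcium pathways needn't add linearly.

The remainder is most likely a second action of the compound, such as mitochondrial, KATP channel or membrane effects, especially if it's lipophilic and used at micromolar levels. Run a full concentration response in parental and knockout cells. If the residual needs higher concentrations, work below them.

Include 1 µM TAK-875 to check for leftover receptor function, which is less likely but could affect both clones if they share a guide. It should do nothing in a true null. Also add compound to dye-free cells, since its own fluorescence can mimic a slow rise.

If the residual persists at relevant doses, try brief calcium-free buffer with EGTA to separate influx from store release. Block by 200 µM diazoxide would suggest depolarization, while block by 1 µM YM-254890 would suggest another Gq-coupled receptor. Keep glucose and BSA constant, as both strongly affect GPR40 responses.

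Re-expressing GPR40 should restore the fast component and would complete the argument. Report initial rate as well as peak, because it should separate the two components better.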